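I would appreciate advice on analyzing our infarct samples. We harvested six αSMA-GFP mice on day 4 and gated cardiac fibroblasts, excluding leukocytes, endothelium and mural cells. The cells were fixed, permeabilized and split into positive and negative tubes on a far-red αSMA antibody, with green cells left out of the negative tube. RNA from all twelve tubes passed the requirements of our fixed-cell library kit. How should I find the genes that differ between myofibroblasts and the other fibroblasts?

Go ahead with a standard paired comparison of the positive and negative fractions from each mouse. Day 4 sorts from these animals go wrong when GFP defines the groups, because the reporter can miss most cells that have recently made αSMA. You assigned cells by antibody, so a myofibroblast that had yet to turn green still went into the positive tube. There is no reason to change the day or repeat the sort.

Make the routine check that Acta2 RNA is enriched in the positive fractions, then prepare all twelve libraries together. If you need two batches, keep each animal's pair in the same one. After sequencing, inspect mapping rates, library complexity and a principal component plot for failed or swapped samples.

Filter out genes with very low counts, and give the raw counts to DESeq2 or edgeR with mouse and fraction as model terms. Report fold changes with false discovery rates. You can describe the result as αSMA-positive versus αSMA-negative fibroblasts four days after infarction.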